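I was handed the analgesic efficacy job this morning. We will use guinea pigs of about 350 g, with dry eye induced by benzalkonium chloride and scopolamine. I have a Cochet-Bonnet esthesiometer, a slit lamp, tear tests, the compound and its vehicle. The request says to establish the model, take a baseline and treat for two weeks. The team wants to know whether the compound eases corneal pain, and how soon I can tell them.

A rushed answer would use an injured, numb cornea as the baseline for pain. Around day 10 these eyes have edema, epithelial defects and sometimes ulcers, and they barely register touch. By day 21 they are hypersensitive, without any change in dosing. If I treated across that interval, early numbness could pass for relief, or the later rise could make a useful compound look harmful. So I need five weeks, with the baseline at the end of week three.

First I'll settle humane endpoints and monitoring with the veterinarian, since an individual ulcer may get worse. I'll record everyone's starting sensitivity and set aside saline controls.

Induction will be 0.2% benzalkonium chloride in each eye three times a day, with 0.5 mg scopolamine hydrobromide under the skin four times a day. I should warn the team that poor responses in week two are no reason to abandon the model or assign groups.

On day 21, I'll do spontaneous blink counts and eyelid opening first, before contact disturbs them. Then I'll work down from 60 mm of filament, 5 mm at a time, until I get blinks on two touches out of three. I expect something near 50 mm in model animals and 25–30 mm in controls.

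I'll randomize only when they are more sensitive than controls, still have dry eye signs, and are largely free of edema and ulcers. Failing that, I'll revisit welfare and measure again later. That check matters because the schedule rests on limited work from one laboratory.

Treatment runs from day 22 to day 35, and both inducers continue throughout. Vehicle animals should stay hypersensitive and may creep toward the 60 mm ceiling, so my comparisons must be same-day ones. I'll account for both eyes belonging to one animal, and report analgesia only if thresholds approach normal with no worsening under the slit lamp.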